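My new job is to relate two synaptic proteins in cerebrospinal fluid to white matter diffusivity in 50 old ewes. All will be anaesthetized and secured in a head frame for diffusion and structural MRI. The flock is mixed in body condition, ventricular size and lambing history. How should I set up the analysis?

Head movement would worry most people, but anaesthesia and the frame deal with it.

I'm less comfortable comparing animals whose build could alter the readings, because a trait that feeds a score gets mistaken for whatever the score is named after. Habitual people, for instance, score as explorers when they keep picking an option that has stopped paying best.

In humans, large ventricles may both dilute proteins and contaminate white matter voxels with fast-diffusing fluid. I suspect the same in sheep, which would make a negative slope look like linked damage.

An anisotropy threshold and a white matter volume covariate wouldn't settle it. I'll regress ventricular volume on intracranial volume, then fit each protein separately, with and without the standardized residual. I'll show both slopes and their intervals, and describe any that shrinks substantially as inseparable from ventricular enlargement.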